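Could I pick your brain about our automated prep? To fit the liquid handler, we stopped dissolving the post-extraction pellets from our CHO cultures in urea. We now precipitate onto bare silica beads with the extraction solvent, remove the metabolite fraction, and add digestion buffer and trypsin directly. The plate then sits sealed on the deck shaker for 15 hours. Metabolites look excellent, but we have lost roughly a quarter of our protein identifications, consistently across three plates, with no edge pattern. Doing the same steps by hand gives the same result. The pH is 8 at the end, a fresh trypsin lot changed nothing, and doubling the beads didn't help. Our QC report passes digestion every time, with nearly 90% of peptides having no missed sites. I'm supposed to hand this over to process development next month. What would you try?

My best bet is that, without urea or heat, some protein aggregated on the silica never gets digested, especially if your deck is at room temperature. Your QC only scores peptides that were released and identified, so it can pass, or even improve, while identifications fall.

First try a short, hot digest. Per 100 µg of protein, resuspend in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add heat-stable rapid trypsin (ordinary trypsin may not survive) and shake at 60 °C and 1,000 rpm, using 1:10 for 40 minutes or, more cheaply, 1:25 for 60. Acidify the supernatant and desalt.

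The mechanism isn't certain, so compare peptide yields, then wash the spent beads, heat them in SDS sample buffer and run a gel. Substantial protein would confirm it.

Alternatively, resuspend in 1% sodium deoxycholate, 100 mM Tris pH 8.5, 10 mM TCEP and 40 mM chloroacetamide for 20 minutes at 60 °C, then cool and add Lys-C and trypsin at 1:50, checking that the wells reach 37 °C. Acidify and spin or filter out the deoxycholate afterwards. Either way, keep the beads suspended and don't let them dry hard.

Next is nonspecific cleavage during the long incubation, since CHO proteases may survive without denaturation. Run a semi-tryptic search on your old and new data today. If semi-tryptic peptides have jumped, heat to 95 °C before adding enzyme and digest for 2 to 4 hours.

Less likely, as extra beads apparently did no harm, is peptide adsorption. Incubate a finished digest with fresh silica, and switch to carboxylate beads if peptides disappear.

Test these on one pooled lysate against the urea method, in quadruplicate, ranking by identifications, coverage and CVs. Your fallback is 8 M urea on the beads, diluted below 2 M for trypsin. Add peptide yield and protein counts to the handover QC.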